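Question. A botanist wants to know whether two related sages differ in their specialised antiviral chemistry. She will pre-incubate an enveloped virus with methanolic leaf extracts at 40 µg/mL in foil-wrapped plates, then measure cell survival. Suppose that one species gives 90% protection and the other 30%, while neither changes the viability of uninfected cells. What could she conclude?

Model answer. Toxicity might seem to explain the lower score, but the uninfected cells argue against it. The difficulty lies in attributing a whole mixture's effect to its distinctive components. Two mixtures can behave very differently merely because they hold different traces of one powerful, commonplace substance.

Here that could be pheophorbide A, formed from chlorophyll. She can conclude that the extracts differ in activity, but might mistake unequal pigment breakdown for a difference in specialised chemistry.

Traces of this pigment can supply all of a leaf extract's protection, even under foil, although findings vary among laboratories and she must test this herself. She should measure it in both extracts by HPLC at 650 nm against a standard, and run the pure compound's curve three times in the same assay. Dose multiplied by mass fraction gives the concentration at which to read predicted protection. After diluting any extract predicted to approach 100%, she should pursue a species only if its protection exceeds the prediction beyond their combined uncertainty.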